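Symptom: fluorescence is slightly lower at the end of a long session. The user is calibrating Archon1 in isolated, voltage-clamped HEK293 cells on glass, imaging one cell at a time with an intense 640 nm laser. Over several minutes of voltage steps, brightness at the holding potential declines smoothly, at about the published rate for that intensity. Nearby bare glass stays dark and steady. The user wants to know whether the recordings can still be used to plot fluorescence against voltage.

Traces like these arise because even a stable fluorophore gradually bleaches under prolonged, intense light. The usual way to tell whether the decline is normal is to compare it with the published rate.

That comparison breaks down in wide-field tissue recordings lit by a lamp or LED. In those, weak Archon1 emission is pooled with background, and the trace may fall far faster than the indicator's reputation implies. Here the light source is a strong red laser and the signal belongs to one isolated cell. The published rate applies, and agreement with it points to ordinary photobleaching.

Keep the recordings and apply the standard correction:

1. Subtract the bare-glass signal from the cell's signal.
2. Fit an exponential to the periods at the holding potential, leaving out each step and its recovery.
3. Calculate (F − F_fit) / F_fit and plot the value for each step against voltage.
4. Confirm that identical early and late steps give similar values.

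Close the shutter between protocols to preserve brightness. No further investigation is needed.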